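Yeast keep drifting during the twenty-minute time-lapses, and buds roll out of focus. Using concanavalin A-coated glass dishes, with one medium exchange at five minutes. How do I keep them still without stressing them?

The medium exchange is probably loosening weakly attached cells. Run one movie without it and watch a speck on the glass. If cells now stay put, it's the flow. If they still wander, it's the coating, and if the speck moves too, it's stage or thermal drift.

- For a gentler exchange, never drain the dish. Add prewarmed medium slowly at the wall while withdrawing from the opposite side. If you're only adding a drug, add an equal volume at 2x instead.
- For better grip, coat with a fresh aliquot of 1 to 2 mg/ml ConA for 20 to 30 minutes, rinse and air-dry. Plasma cleaning first helps, as does including 1 mM each of calcium and manganese chloride. Settle log-phase cells for 10 minutes in synthetic medium, since YPD interferes with binding, then rinse off loose ones.
- For stage drift, clamp the dish, equilibrate for 30 minutes and use hardware autofocus.

Buds often never touch the coating, so choose cells with mother and bud lying flat, and take a 5 µm stack at 0.5 µm steps with low light.

If they still roll, a 1.5% agarose pad made in medium holds them gently, though exchange becomes slow. For a rapid switch or washout, a yeast microfluidic chamber with a low ceiling is the better choice.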